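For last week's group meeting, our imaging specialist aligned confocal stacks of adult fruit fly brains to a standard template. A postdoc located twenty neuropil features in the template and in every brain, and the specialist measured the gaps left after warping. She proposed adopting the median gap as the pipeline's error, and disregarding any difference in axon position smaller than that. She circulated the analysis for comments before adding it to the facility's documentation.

The proposed cutoff includes the postdoc's error in finding those features. That could be several times the pipeline's, and relabelling would leave his systematic slips undetected.

I would add one synthetic specimen. Tilt and shift the template, apply a warp taken from a real registration, change its contrast and resample it at our optical section spacing. Retain the transforms so that the exact specimen-to-template mapping, G, is known. Run the pipeline untouched to get its estimate, T. Meanwhile, have the postdoc label the unaligned specimen, finding the focal planes himself without seeing the answers.

With a as the template feature, s its true synthetic location and h his label, his error is |G(h) − a|. The pipeline's is |T(s) − G(s)|, and their joint error is |T(h) − a|. Document all three in micrometres, and describe the real gaps as joint error.

Should those gaps resemble his error, the check probably cannot see anything finer. Much wider gaps warrant inspecting overlays. Avoid subtracting his error, and treat the synthetic pipeline figure as optimistic, since the template is being matched to itself.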